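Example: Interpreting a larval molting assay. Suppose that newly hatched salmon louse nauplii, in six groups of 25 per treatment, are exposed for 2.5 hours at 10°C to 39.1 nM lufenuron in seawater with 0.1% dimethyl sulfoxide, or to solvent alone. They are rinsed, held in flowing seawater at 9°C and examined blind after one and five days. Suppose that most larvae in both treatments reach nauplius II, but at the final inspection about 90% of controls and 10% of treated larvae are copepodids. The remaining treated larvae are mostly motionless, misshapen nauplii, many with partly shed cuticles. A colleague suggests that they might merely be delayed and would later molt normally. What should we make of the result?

Delay would be a reasonable explanation if the treated larvae were intact, swimming nauplii, or if the controls were only beginning to molt. Here, about 90% of controls have become copepodids, so five days covers the normal transition. More tellingly, the treated larvae are motionless and misshapen, and many have begun shedding without finishing. Shedding is normally brief, and larvae trapped in this state are unlikely to recover with more time. The damage also fits lufenuron's interference with chitin synthesis, which leaves the new cuticle too weak for a successful molt. The brief exposure therefore caused failure of the molt from nauplius II to copepodid, cutting success from about 90% to 10%.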